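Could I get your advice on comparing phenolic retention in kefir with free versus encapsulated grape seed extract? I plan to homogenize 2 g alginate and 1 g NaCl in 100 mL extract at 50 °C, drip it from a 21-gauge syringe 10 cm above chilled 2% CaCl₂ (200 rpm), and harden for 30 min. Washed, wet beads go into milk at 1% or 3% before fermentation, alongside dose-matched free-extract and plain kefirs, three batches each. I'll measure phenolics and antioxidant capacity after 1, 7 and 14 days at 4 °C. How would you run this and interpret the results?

Bead size affects release, so could dripping give enough variation to blur the comparison? Drops detach when their weight overcomes surface tension, so one needle and a steady drip should give similar beads, roughly 2–3 mm across. Each portion also contains many beads, averaging out the remaining spread, which is minor beside the difference between free and entrapped extract.

Some extract escapes during hardening and washing, so match the free doses to the measured content of washed beads. At each sampling, dissolve the beads within a whole kefir portion using citrate, then extract with acidified methanol, treating all groups identically. Run Folin–Ciocalteu and DPPH or ABTS, subtract plain kefir, and express phenolics as a percentage of the dose added. Assaying strained kefir too will show release.

Compare treatments over time with batch as the replicate. Rising phenolics in strained kefir indicate release, while a slower decline in total recoverable phenolics and antioxidant capacity than with free extract indicates protection. Go ahead with the syringe method as planned.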